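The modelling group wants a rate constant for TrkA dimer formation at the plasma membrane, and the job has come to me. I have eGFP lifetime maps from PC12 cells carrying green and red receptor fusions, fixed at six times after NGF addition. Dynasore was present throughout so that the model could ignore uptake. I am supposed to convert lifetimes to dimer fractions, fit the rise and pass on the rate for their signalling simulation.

Before fitting anything, I need to know whether dynasore is lighting up these slides. It fluoresces in green and red, and fixation, permeabilisation, borohydride and rinsing may leave it spread through the mountant. An eGFP lifetime near 2.0 ns can then appear as 0.7 ns. If its contribution varies between time points, my rate would partly describe leftover drug.

I'll request identically mounted cell-free, untransfected and donor-only samples, with drug and vehicle, and inspect raw counts. Reports of this are limited, so I need our own numbers. Drug-dependent counts in untransfected cells over total counts in expressing cells give me f, and the lifetime error is about f(τcell − τdrug). That must be much smaller than the NGF response.

Could I just normalise to treated donor-only cells? No, because f shifts with expression and grows as donors become quenched.

I'll also check that acceptor anisotropy under polarised donor excitation falls as lifetime falls, and that receptor vesicles are absent. If the drug dominates, the modellers get no rate until we repeat with a validated genetic block.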